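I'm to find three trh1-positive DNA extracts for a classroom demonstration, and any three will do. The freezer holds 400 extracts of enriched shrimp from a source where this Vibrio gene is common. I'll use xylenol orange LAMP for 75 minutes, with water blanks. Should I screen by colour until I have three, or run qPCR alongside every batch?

I'd be watching a dye that responds only after enough acid accumulates, and a test with an added hurdle overlooks whatever can't clear it. It reminds me of protein preparations that pass an endotoxin-receptor test yet stimulate immune cells, probably through contaminants which that receptor ignores.

In shrimp extract, trh1 can amplify without turning the tube yellow, even with primers that do well on purified DNA. For a prevalence estimate, I'd need spiked-shrimp validation and confirmation of negatives.

But those misses mislead only if I conclude something from a negative, and I won't. Any three will do, and candidates are plentiful. An overlooked extract costs me a few more tubes and makes my chosen three no less positive. I'll screen by colour with the usual blanks and stop at three.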